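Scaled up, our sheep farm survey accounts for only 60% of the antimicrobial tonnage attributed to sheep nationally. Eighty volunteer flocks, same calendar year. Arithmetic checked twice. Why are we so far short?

The likeliest reason is that your volunteers use less than the national flock. Farmers who sign up tend to be the careful ones, and use is so skewed that eighty flocks can easily miss the few that treat whole groups for abortion, lameness or watery mouth. Compare your sample with the census by flock size, region and hill, lowland or store finishing system, then reweight. Bootstrap by flock too, as the interval may be wide enough to cover much of the gap.

Next I'd question the national figure. Many products are licensed for several species, so the sheep share is often an allocation from sales, and a small error in the cattle share makes a large one for sheep. Ask the compilers how they split it.

Your farms may also be under-recording, especially lambing treatments, doses given by the vet and bottles booked to cattle. Check 15 to 20 flocks against practice invoices, and if these run consistently higher, get invoices for all eighty. Sales also include product that is wasted or still on the shelf.

Finally, correct arithmetic can hide mismatched definitions. Confirm that both figures treat salts and active base alike, and that your flock counts match the census categories and date, particularly for lambs.

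The quickest way to separate these is to break the shortfall down by antimicrobial class and route, if the national data allow. A fairly even 40% gap suggests scaling or general under-recording. A gap concentrated in injectables shared with cattle, such as long-acting oxytetracycline, suggests allocation or missing heavy users. Oral lamb doses weigh too little to explain much tonnage.

If it remains unclear, ask a few practices for anonymised sales across all their sheep-only clients. Rates near the national figure point to volunteer bias, while rates near yours cast doubt on the allocation. Failing that, report your estimate with its interval as describing volunteer flocks, without forcing it to match.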